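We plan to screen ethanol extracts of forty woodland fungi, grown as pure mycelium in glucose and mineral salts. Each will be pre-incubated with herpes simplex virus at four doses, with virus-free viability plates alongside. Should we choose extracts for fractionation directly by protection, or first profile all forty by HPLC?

Ranking crude mixtures can mislead when many share one potent trace ingredient, because the ranking may simply follow that ingredient. In alcoholic leaf extracts, pheophorbide A can supply all the protection against an enveloped virus, even with dark incubation. Labs report mixed results, so anyone screening leaves should measure it, test the pure pigment in their own assay, and favour extracts that beat its predicted effect.

However, pheophorbide A comes from chlorophyll. Fungi make none, and your medium contains no plant material that could bring it in. There is no pigment contribution for HPLC to help you subtract.

Choose directly by protection. Keep the extracts that protect strongly and dose-dependently while leaving uninfected cells healthy, and start fractionating those that work at the lowest dose.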